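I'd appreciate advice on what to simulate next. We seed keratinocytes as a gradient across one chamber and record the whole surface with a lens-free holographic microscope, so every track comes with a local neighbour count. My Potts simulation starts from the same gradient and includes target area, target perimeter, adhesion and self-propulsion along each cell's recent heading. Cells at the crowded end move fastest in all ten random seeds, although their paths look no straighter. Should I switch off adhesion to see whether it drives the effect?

Save the adhesion test until you know what is moving at the crowded end. None of your listed terms guarantees that a cell's pixels stay joined. Cells may be coming apart and threading through one another, escaping the obstruction that should slow them. Extra speed without straighter paths fits that explanation, and ten seeds would simply reproduce the fault ten times.

Start with the saved label images. Give every cell its own colour, watch the dense region, and run connected-component labelling on each cell ID, unwrapping any periodic edge. Bin the share of multi-piece cells by neighbour count.

Then launch the identical gradient with connectivity enforced and overlay the two plots of speed against local density. Make sure lone cells at the sparse end still move like your keratinocytes, because rejected updates can slow them, and retune if necessary. The size of the distortion is poorly characterised, so bracket your propulsion and contact settings too.

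Should the dense end lose its advantage once cells hold together, put that advantage down to fragmentation. Should it stay faster, your adhesion knockout becomes informative.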